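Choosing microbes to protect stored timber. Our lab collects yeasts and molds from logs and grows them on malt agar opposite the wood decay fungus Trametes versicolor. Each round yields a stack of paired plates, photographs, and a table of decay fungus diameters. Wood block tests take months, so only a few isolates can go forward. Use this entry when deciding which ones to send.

Always give the decay fungus a chance to grow again on fresh agar before choosing. Its diameter shows how far it spread, but it may have died since then or may simply be waiting for the pressure to lift.

1. Challenge two or more Trametes strains, with at least three plates per pairing. An isolate lethal to one strain may leave another alive.

2. Grow Trametes alone and beside a non-antagonistic isolate. When screening molds, also grow it against itself. Ordinary competition restricts growth, so these plates set your baselines.

3. Measure diameters before the lone colonies reach the edge, since the dish then limits them. Inhibition is 100 × (diameter alone − paired diameter)/diameter alone. Note fading mycelium, a possible sign of lysis that can take over a week to show.

4. Move one standard plug of Trametes from every plate, controls included, to new medium. Keep the sampling position constant and avoid the candidate. Do not skip weak inhibitors, because they may be killers.

5. Wait for good growth from the Trametes-only plugs, then calculate vitality as 100 × treated regrowth/control regrowth, subtracting the plug from both. Zero suggests death, and a value near 100 shows reversible suppression.

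6. Compare replicates and check what emerged. Flag any plug that yields the candidate, since ongoing antagonism can resemble death.

7. Record both scores for each strain, as there is no validated way to merge them. Start with isolates that stop or greatly reduce one strain's regrowth and inhibit the rest above baseline. Add other killers and the best reversible inhibitors. If everything recovers normally, rank by inhibition across strains.

8. Confirm identity and safety, because an aggressive killer may itself cause plant disease.

9. Send both types to wood block tests. The evidence for this approach is limited and comes from agar, so check whether killers actually preserve timber better.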